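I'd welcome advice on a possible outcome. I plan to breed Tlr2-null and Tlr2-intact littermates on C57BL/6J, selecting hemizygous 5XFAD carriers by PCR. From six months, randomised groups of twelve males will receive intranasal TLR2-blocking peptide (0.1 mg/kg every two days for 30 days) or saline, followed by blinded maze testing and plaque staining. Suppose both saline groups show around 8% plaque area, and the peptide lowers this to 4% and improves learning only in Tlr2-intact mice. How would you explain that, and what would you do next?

A drug that acts through TLR2 should lose its effect when TLR2 is absent, which is the pattern described. One alternative is that the cross changed the disease model. However, the APP and PSEN1 transgenes in 5XFAD are co-integrated and inherited together, carriers are confirmed by PCR, and the comparison uses hemizygous littermates on one background. A change in expression large enough to abolish a twofold response should also shift the untreated burden, yet both saline groups sit at 8%. That makes this explanation unlikely, and also shows that the null mice had ample plaque to lose.

A second question is why deleting TLR2 does not itself lower plaques if blocking it does. Lifelong absence and a month of inhibition in established disease are different interventions. Other innate immune pathways can compensate during development, and deletion removes any helpful contribution of TLR2 to amyloid uptake along with its inflammatory signalling. The peptide may therefore need the receptor to be present while altering only part of its activity. This leaves the mechanism open, but does not undo the evidence for dependence. An effect wholly independent of TLR2 should have appeared in both genotypes.

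The likeliest explanation is thus that the peptide lowers plaque burden and improves learning through TLR2, with compensation or loss of protective functions accounting for the unchanged knockout baseline. The next step is to confirm the genotype-by-treatment interaction and check that saline-treated null mice had a learning deficit to rescue. An inactive mutant peptide, TLR2–MyD88 association and NF-κB activation in brain would then establish specificity and target engagement. Inducible microglial Tlr2 deletion at six months would test compensation directly: reproducing the benefit would support it, whereas no benefit would point to selective modulation of the receptor or another cell type.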